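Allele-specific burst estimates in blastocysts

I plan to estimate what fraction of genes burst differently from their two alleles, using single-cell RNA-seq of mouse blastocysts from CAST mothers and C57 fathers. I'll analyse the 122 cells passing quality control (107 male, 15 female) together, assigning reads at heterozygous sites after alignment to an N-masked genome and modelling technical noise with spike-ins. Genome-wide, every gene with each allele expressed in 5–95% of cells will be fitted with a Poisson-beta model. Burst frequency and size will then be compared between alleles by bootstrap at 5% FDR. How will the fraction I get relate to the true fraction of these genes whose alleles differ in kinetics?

N-masking addresses mapping bias and spike-ins address technical noise, but neither checks that both alleles exist in every cell. The 107 male cells have no paternal C57 X. The filter does not reliably remove X-linked genes, because paternal expression in just seven of the 15 female cells clears 5%. The model then reads the male zeros as a rarely activated promoter, and the bootstrap confidently supports a frequency difference. Paternal X inactivation in females adds real asymmetry, but the pooled comparison mostly measures chromosome absence.

X-linked genes make up roughly 3–4% of expressed genes, and fewer will pass the filter, but most that do could be called. If autosomal hits amount to a few percent, these would be a substantial share of the total. FDR control will not remove them.

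In the other direction, 122 cells give limited power, especially for burst size, so modest real differences will be missed.

The fraction will therefore be inflated by X-linked calls favouring maternal burst frequency, by up to a few percentage points, while undercounting true autosomal differences. These errors cannot be assumed to cancel. The analysis should be restricted to autosomes and reported as the fraction with detectable differences, with power estimated by simulation.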